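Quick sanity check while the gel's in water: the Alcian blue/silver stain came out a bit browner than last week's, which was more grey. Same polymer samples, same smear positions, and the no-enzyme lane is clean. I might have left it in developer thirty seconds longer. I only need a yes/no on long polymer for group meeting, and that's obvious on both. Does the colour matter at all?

No, the colour doesn't matter for a yes/no call. Silver stains vary between grey and brown with development time and temperature, so an extra thirty seconds could easily explain it. With the same smear positions and a clean no-enzyme lane, your result stands. Just avoid reading darker staining as more polymer between the two gels.

If it hasn't had a stop step, give it a few minutes in about 5% acetic acid, since it can keep darkening in water. Then photograph it and take it to group meeting.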